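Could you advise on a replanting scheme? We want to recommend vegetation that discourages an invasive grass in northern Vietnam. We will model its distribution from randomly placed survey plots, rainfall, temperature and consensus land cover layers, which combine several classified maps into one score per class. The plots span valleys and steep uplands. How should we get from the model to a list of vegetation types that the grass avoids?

Most people would worry first about roadside collecting bias, but your random plots take care of that.

I would look instead at a score that can move for reasons unrelated to what you want it to measure. Any group unusual in that other respect gets singled out falsely. In protein interaction prediction, a model that favours proteins binding themselves can score splendidly while finding hardly any new partners, because self-pairs are easier guesses.

Your extra ingredient is agreement among the source maps, which are often poorer in rugged country. Where they disagree, no class scores highly. If your grass lives there, it can seem to avoid forest that it tolerates perfectly well, and you would plant trees for nothing.

Consensus values mix cover with agreement, so check before drawing up the list. Tabulate the response directions, and be suspicious if contrasting classes all decline and none rises. Then map each pixel's largest class score, leaving out open water but including land classes dropped from the model. Compare it with suitability, and compare presences with background, since there is no established cutoff. If suitable sites have low maxima, recommend no vegetation as a deterrent until field records show what actually grows there.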